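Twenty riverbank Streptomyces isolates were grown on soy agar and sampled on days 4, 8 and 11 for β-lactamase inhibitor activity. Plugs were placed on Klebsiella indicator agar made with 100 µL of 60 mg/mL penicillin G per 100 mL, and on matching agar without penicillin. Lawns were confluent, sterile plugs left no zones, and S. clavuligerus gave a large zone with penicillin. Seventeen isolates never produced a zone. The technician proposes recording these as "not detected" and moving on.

Question 1. When should a blank in this assay prompt a retest with more penicillin?

Answer. A retest is needed when the isolate has been tried only at the customary 6 µg/mL. Weak activity can be invisible there, probably because the enzyme left uninhibited still copes with so little drug. A large control zone cannot exclude this, so such blanks are repeated at 60 µg/mL beside a penicillin-free plate.

Question 2. Does that concern apply to these seventeen isolates?

Answer. It does not. The 100 µL of stock supplied 6 mg of penicillin, and 6 mg in 100 mL is 60 µg/mL. The isolates have already been tested at the higher dose on a healthy lawn. Adding a less sensitive 6 µg/mL plate would not be expected to uncover anything.

Question 3. What should the technician do?

Answer. The technician should proceed as proposed, recording "not detected" for soy agar cultures on days 4, 8 and 11, at 0 and 60 µg/mL. That entry accurately describes the result without claiming the isolates could never produce an inhibitor.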